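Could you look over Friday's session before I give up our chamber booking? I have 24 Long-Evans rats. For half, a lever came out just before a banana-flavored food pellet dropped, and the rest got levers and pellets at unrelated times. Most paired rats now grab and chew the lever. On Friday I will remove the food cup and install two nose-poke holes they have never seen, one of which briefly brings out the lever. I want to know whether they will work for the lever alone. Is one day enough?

A hasty count of active pokes alone would mistake general activity, or interest in a moving lever, for conditioned reinforcement. Your inactive hole and unpaired rats cover that, so go ahead on Friday.

I would book about four daily tests if the lever had predicted ethanol. Preference can then be missing at first, even after brief habituation, and surface only in some later sessions and only in sign-trackers. Exploration of the holes is an unproven explanation. Your lever predicted food, and food cues commonly work in one session with no habituation described.

Counterbalance the active side and withhold pellets. Present the lever for 2.5 seconds after each of the first three active pokes, then on a variable-ratio 2 schedule. Stop 30 minutes after the first active poke, or at 60 minutes if none occurs.

Calculate active minus inactive pokes for each rat, and subtract the unpaired mean from the paired mean. Laboratories differ, so check that estimate and its confidence interval to see how well the procedure worked in your chambers.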